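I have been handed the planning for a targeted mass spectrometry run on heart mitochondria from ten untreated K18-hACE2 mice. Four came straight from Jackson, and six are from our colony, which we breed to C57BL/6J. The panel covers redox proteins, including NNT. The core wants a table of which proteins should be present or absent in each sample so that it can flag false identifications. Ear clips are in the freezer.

A sample can contain full-length NNT only if the mouse it came from has an intact Nnt allele. Pure C57BL/6J has none, so my first impulse is to write "absent" ten times. But this line began on C57BL/6J × SJL/J, and SJL/J has the intact gene. A Jackson invoice does not tell me which alleles our four purchases inherited, and backcrossing may have left carriers among the other six. If I guess, the core could discard real NNT peptides as errors.

So the ear clips come first. I will test all ten with a PCR that distinguishes the intact and deleted alleles, alongside known controls for each. For mice with at least one intact copy, I will predict full-length NNT. For homozygous deletion mice, I will predict none. A failed reaction gets "either result plausible" until I repeat it.

I could skip an animal if both parents were verified homozygotes, but our cage cards give only strain names. Genotype gets its own column, next to source and breeding history.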